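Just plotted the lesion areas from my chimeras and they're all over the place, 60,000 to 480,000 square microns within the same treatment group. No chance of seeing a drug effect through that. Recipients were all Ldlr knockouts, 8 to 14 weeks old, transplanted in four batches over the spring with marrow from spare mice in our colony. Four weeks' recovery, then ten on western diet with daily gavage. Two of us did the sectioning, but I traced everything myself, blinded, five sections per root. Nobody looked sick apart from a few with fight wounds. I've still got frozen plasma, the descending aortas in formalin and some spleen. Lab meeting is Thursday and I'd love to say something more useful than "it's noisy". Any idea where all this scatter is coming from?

My first bet is sex, if the groups are mixed. Fight wounds suggest males, and female Ldlr knockouts often develop considerably larger root lesions. Next comes section level, which becomes the favourite if they're all one sex. Lesion area changes steeply along the root, so two people starting at different landmarks can create large differences that blinded tracing won't remove.

After those, I'd suspect batch and donors. Irradiation, marrow quality and recipient age may have varied, and spare colony mice may differ in genotype or background. Male marrow can also be rejected by females. Finally, cholesterol exposure may vary, because fighting and gavage stress can reduce food intake.

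Before Thursday, replot the areas by sex, sectioner, batch, donor, age and cage, marking the wounded mice. Then review the five highest and five lowest roots for three visible valve cusps, comparable level and oblique cutting. Run cholesterol on all the plasma, diluted into the assay's range. Values around 1,000 mg/dL are typical, while a few hundred should prompt a check of diet and recipient genotype.

The aortas give you an independent check, so stain them en face with Oil Red O, extremes first. If they rank like the roots, the scatter is probably biological. Disagreement points towards sectioning, though less firmly, since descending aortas have little disease at ten weeks. If a batch or donor stands out, use spleen DNA to estimate chimerism, provided donor and host differ at Ldlr or in sex.

You may rescue this cohort by remeasuring at matched levels and analysing log area with treatment, sex and batch in the model, provided treatments were spread across batches. Show the drug effect with its confidence interval, and don't drop mice just for being extreme. Next time, use one sex or stratify by it, keep ages within two weeks, pool genotyped, sex-matched marrow, randomise within batches and section from one agreed landmark. Size that study from the variance left after adjustment.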